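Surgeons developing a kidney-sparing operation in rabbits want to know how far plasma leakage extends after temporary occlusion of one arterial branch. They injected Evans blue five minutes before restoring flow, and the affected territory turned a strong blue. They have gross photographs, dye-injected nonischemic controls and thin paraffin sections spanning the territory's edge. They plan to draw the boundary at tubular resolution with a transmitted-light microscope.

Immunostain the sections for albumin and draw the boundary from that signal. To see why, follow the injected dye to its two destinations.

Some stays in vessels with the incoming blood, whose red cells look blue on the slide. Some leaves bound to albumin. This second portion colors bulk tissue but can vanish from view in thin sections, perhaps through the short light path or loss during processing. An outline of microscopic blue therefore traces where blood returned. An antibody detects the fixed albumin whether or not its dye is visible.

Choose a primary antibody that recognizes rabbit albumin and was raised in another species. Quench endogenous peroxidase, develop with DAB, and include injured sections without antibody to reveal heme background. In successive bands across the edge, divide the number of tubules with brown lumens or diffuse brown cytoplasm by the total, ignoring vessels and tiny droplets. Place the boundary where this fraction reaches control levels.

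The evidence is slight and comes from rats, so check your outline against the photographs and an adjacent unstained section.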